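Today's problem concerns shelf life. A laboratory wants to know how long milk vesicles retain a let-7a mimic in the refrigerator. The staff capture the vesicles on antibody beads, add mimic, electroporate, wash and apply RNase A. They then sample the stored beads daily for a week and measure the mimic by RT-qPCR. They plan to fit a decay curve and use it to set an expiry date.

Antibody beads adsorb double-stranded mimic, and enough survives washing and RNase to outweigh what the vesicles contain. That curve could therefore describe how long RNA lasts on a bead.

What should they change? Above all, they should block before cargo goes in. Five minutes at room temperature in 25 µg/mL poly(A) carrier is the starting recipe, followed by mimic at 10 ng/µL. Unpulsed beads should then give less signal than unblocked ones.

Next, they need enough loading to follow over time. Have them compare 0, 1 and 3 kV/cm with short pulses, after an arcing check. Three will probably load more, but these conditions have little testing behind them, and milk vesicles may differ.

At every time point, they should assay pulsed and unpulsed aliquots with identical blocking and storage, and follow the difference in mimic quantity. Detergent plus nuclease tests whether that difference is enclosed by membrane. They should also avoid freezing only some aliquots, because freezing in RNase solution can roughly halve U6 and distort normalisation. Even then, the expiry date describes retention on beads, and biological activity remains unknown.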